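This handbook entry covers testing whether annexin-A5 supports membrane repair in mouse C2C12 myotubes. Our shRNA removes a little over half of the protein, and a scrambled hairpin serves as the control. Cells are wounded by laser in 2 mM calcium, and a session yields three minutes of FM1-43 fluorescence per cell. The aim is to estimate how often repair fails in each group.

Dye enters until the wound seals, and partial depletion can leave about half the traces unclassifiable.

1. Transduce about eight hours into differentiation, because earlier annexin depletion may block fusion.
2. Photograph and number targets on gridded glass, so you can find them again.
3. Revisit them an hour after wounding, because failures can emerge late.
4. Compare missing cells as a fraction of all wounded cells in each group, since dropping unclear traces can hide failures.
5. Check that unwounded neighbors stay attached and remaining cells are viable, because results differ between laboratories.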